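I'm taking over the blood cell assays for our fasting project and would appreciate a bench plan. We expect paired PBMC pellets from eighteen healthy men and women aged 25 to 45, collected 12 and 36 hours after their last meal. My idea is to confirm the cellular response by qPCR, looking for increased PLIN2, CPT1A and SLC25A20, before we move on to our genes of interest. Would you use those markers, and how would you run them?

Yes, I would use them. The trouble with these PPARα targets arises when they are carried into mouse work. After 24 hours of fasting, PBMCs from young C57BL/6 males can have lower Plin2 and no clear gain in the other two, and the response is read from falling Srebf1, Insig1 and Scd1. Mouse findings are mixed between labs, so anyone doing that experiment should compare both panels in their own fed and fasted animals.

Your donors are healthy human adults, and you are comparing 36 hours with an overnight fast. All three markers rise under those conditions, so the standard procedure applies.

1. Ask the clinic to make both collections at the same time of morning and to log the last meal. A blood ketone reading at each visit is a useful record of compliance.
2. Have every tube processed with the same separation protocol and a similarly short wait. Store the pellets at −80 °C.
3. Extract both of a donor's pellets in one batch. Check RNA yield and integrity, remove genomic DNA, and use equal inputs for cDNA synthesis.
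4. Confirm that each primer pair gives a single product with close to 100% efficiency. Choose at least two reference genes that stay level between visits.
5. Run replicate wells, keeping each donor's samples together, and include controls without template and without reverse transcriptase.
6. Calculate ΔCt as target Ct minus mean reference Ct. For each donor, ΔCt at 12 hours minus ΔCt at 36 hours is the log2 fold change, so a positive number means an increase.
7. Report the mean change and its confidence interval for each gene, alongside the individual pairs.

Take a rise in the three markers across your donors as confirmation, and proceed to your genes of interest.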